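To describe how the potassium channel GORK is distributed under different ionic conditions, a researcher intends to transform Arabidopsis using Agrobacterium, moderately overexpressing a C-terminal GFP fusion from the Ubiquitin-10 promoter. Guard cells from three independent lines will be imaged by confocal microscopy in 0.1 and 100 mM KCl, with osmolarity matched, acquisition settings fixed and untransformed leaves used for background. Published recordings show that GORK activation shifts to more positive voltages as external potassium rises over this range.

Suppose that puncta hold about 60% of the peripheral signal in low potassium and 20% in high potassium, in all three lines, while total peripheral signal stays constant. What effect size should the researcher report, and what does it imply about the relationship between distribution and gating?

Your measurement is the share of peripheral fluorescence held in puncta, so start with what could distort that share. Osmolarity is matched, acquisition is fixed and background is measured. The constant peripheral total also argues against bleaching, quenching or net removal from the cell periphery as the explanation.

One concern is that GFP on the C terminus could impair conduction or potassium-dependent gating, leaving you imaging a protein that behaves unlike working GORK. However, the tag sits at the end of a large cytoplasmic region, away from the pore and the external face, and plant channels of this family commonly tolerate such fusions. It is also identical in both conditions. To mislead you about the redistribution, it would have to create a large potassium response of its own, which is unlikely. Recordings from the fusion would matter for a claim that these particular molecules change their gating as they disperse, but your description doesn't depend on that.

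Overexpression could also shift the balance towards clusters, so the exact percentages may differ for the native channel. Still, expression is moderate, and the same change in three independent lines makes an insertion effect or an unusual expression level a poor explanation.

I would report that the punctate share of peripheral GORK-GFP falls by 40 percentage points, from about 60% to 20%, between 0.1 and 100 mM KCl. That is a two-thirds reduction, or a threefold difference, with the diffuse share doubling from 40% to 80%. Since the total is unchanged, this is best read as redistribution at the cell periphery. Dispersal occurs over the same potassium range as the positive shift in activation, so the two are correlated and could be linked. The data don't establish that either causes the other, and two concentrations can't show that they share a dose dependence.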